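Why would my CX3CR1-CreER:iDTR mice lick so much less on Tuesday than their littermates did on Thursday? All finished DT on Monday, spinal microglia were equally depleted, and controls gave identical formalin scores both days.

My best bet is that DRG macrophages, which also promote pain, had returned by Thursday. Waiting three weeks after tamoxifen spares monocytes and paw skin macrophages, but DT still kills those in the DRG. Their numbers recover by about day 3, while the cord is still depleted. Tuesday's mice probably lacked both populations, so Thursday better reflects the microglial contribution.

The other good candidate is transient sickness from the cell die-off, which could suppress licking a day after DT and would spare controls.

Stain DRGs for Iba1 and uninjected paw skin for F4/80 from both days, and check weights and movement on the videos. DRG macrophage recovery favors the first explanation, while weight loss or sluggishness on Tuesday favors the second. A spared first formalin phase won't identify the missing cells.

Next time, stagger DT so that everyone is tested three days after the last dose, and add an open field beforehand. If you saved no peripheral tissue, collect it at both intervals, as recovery may vary with regimen.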